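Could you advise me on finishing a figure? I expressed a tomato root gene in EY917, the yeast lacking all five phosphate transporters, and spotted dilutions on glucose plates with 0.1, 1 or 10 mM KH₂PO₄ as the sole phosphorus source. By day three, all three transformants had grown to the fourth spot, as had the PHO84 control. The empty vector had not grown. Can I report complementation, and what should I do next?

Yes, report it from these plates. Phosphate-only medium can mislead when a weak transporter cannot meet the cell's whole demand and gives a blank spot. That calls for matched plates with 1 mM glycerol-3-phosphate to sustain basal growth. Your transformants already grow on inorganic phosphate alone while the empty vector fails, which is the strongest plate result, so the supplement is unnecessary. Photograph them beside their controls, confirm growth and phosphorus content in at least three biological replicates, and measure radiolabeled phosphate uptake if you want direct proof or kinetics.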